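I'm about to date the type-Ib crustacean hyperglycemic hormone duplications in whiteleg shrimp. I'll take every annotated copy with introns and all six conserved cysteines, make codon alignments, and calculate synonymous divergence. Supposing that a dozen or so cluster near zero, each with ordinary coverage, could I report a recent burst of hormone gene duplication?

Low divergence can tell you that sequences separated recently, but it leaves open whether they were copied alone. Genes riding on a larger element take on its age and its abundance, so an element's spread can pass for a burst in any family it carries.

For your family there is a known candidate, an endogenous nimavirus that can occur in about a dozen copies. You might be dating its insertions and calling them endocrine evolution. Coverage would look ordinary, as every copy is really there.

Your cluster could be a single virus-borne gene, introns and cysteines notwithstanding, so establish the repeat unit first. Compare the flanks with each other and with the roughly 280 kb viral sequence. Map that sequence to your assembly and divide the nonoverlapping matched length by 280 kb. Compare the answer with your cluster size, then confirm membership locus by locus. Report the viral copies separately, and date host duplications from what remains.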